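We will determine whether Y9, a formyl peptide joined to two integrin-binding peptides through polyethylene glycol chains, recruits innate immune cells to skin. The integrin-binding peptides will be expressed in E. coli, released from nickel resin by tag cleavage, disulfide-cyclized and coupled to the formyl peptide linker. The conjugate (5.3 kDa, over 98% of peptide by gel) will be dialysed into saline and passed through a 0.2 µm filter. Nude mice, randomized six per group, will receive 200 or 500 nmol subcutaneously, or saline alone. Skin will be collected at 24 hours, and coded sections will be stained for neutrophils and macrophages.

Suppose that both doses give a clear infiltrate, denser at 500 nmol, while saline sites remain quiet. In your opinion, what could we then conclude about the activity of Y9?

Consider what a resident macrophage meets when the injection arrives. At 5.3 kDa, your doses are about 1.1 and 2.7 mg of material, whose peptide arms began in an E. coli lysate full of lipopolysaccharide. Some of that endotoxin commonly follows protein through nickel purification and tag cleavage, and nothing described afterwards is designed to remove it. It forms aggregates that stay inside dialysis tubing yet pass a 0.2 µm filter, and a gel showing 98% peptide purity says nothing about it.

Within minutes, the macrophage would detect it through TLR4, and within an hour or two it would be releasing cytokines and chemokines. Neutrophils would arrive over the next several hours, with monocytes following by your 24-hour collection. Nude mice lack normal T cells but retain this response. Tens of nanograms can inflame skin, which is roughly ten to a few tens of parts per million of your dose, and preparations made without endotoxin removal can readily exceed that. The higher dose also delivers 2.5 times as much contaminant, so the dose response cannot distinguish the explanations. Quiet saline sites exclude only the injection and the saline.

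Y9 itself may well attract neutrophils through formyl peptide receptors. However, a cell recruited that way would look the same in your sections as one recruited by endotoxin.

You could therefore conclude that this preparation recruits innate immune cells, but not yet that Y9 does. Endotoxin is likely enough to contribute that it could account for the whole result. Measure it in the final material, with a spike-recovery check, and remove it by reversed-phase HPLC or use synthetic peptides, aiming for well under about 1 EU per injection. Then compare Y9 with an identically processed, non-formylated conjugate at matched endotoxin levels. An infiltrate that survives cleanup and depends on the formyl group, ideally persisting in TLR4-deficient mice, would support the activity you intend.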